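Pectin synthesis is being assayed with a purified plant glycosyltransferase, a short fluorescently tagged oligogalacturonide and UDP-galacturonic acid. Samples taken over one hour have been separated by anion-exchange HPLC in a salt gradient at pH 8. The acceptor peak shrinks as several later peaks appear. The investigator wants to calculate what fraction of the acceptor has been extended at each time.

A short chain's retention reflects all its added residues: charged units delay elution, while neutral sugars can advance it. After n repeats, the shift is roughly n times one repeat's net effect. When galactose alternates with glycerol-phosphate, that net can approach zero, and short products need a high-percentage gel.

Here every addition is galacturonate, which is charged at pH 8. Nothing cancels, so extended chains elute later. With one tag per chain, the fraction extended is therefore the later peaks' area divided by the total acceptor and product area, after subtracting no-enzyme background.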